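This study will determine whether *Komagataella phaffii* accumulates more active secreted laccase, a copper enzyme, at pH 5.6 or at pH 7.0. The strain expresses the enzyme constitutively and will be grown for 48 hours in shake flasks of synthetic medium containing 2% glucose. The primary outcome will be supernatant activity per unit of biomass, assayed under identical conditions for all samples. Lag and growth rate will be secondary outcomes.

**Rationale.** The comparison requires that cultures remain near their assigned pH while growing normally. Baker's yeast acidifies ordinary ammonium sulfate medium to about pH 3.5 within two days. It also lags for a long time in unbuffered urea-only medium, or at pH 7 with as little as 35 mM citrate-phosphate. Similar behavior here would either erase the contrast or make delayed growth look like poor secretion. We will therefore use mixed nitrogen sources with dilute buffer.

**Media.**

1. Both media will contain 2.5 g/L ammonium sulfate and 2.5 g/L urea, with 20 g/L glucose, the required supplements and 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate.
2. Citrate-phosphate will be added at one-tenth strength. The pH 5.6 medium will receive 11.6 mM Na₂HPO₄ and 4.2 mM citric acid, and the pH 7.0 medium will receive 16.5 mM and 1.8 mM. Each mM corresponds to 1 mL of 1 M stock per liter.
3. The pH will be adjusted with either stock, and the media will be filter-sterilized to avoid thermal decomposition of urea.

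**Pilot.** This formulation supports normal growth, with a fall of no more than about half a pH unit, in *Saccharomyces cerevisiae* BY4741 and laboratory *Kluyveromyces lactis*. Our yeast is a different species, and our product depends on a metal that citrate can bind, so a pilot will come first.

4. Both media will be run beside ordinary medium, using the same inoculum.
5. Supernatant pH will be measured at 0, 24 and 48 hours.
6. Lag, growth rate and laccase activity will be compared. Activity lost in the buffered media will be investigated before it is attributed to pH, particularly since the two recipes contain different amounts of citrate.

**Main analysis.** We will compare biomass-normalized activity between groups, treating each flask as a replicate and reporting its harvest pH. The main experiment will proceed once the pilot shows normal growth, preserved activity and drift within about half a unit.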